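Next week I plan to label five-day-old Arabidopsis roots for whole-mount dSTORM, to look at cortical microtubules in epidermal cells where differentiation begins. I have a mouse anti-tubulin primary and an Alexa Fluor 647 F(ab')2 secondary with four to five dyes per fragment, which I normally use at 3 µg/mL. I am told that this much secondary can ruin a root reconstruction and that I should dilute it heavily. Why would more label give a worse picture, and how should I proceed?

Part of the reason is clear. Locating a molecule precisely takes many photons over little background, and in these roots excess fluorescent secondary raises the background and worsens localization.

Beyond that, 1-10 µg/mL can leave no clear microtubules, which is an observation from the bench and not the outcome of a matched test. Why it fails so completely is unsettled. Crowded labels may blink on top of one another, or stray secondary may be trapped in the tissue, in which case better washing or blocking might also help. Dilution helps either way, so build the plan around it.

1. Treat the fixed, permeabilized roots with 1 mg/mL NaBH4 for 20 minutes to reduce autofluorescence. Leave them intact, since freeze shattering disrupts microtubules even though it improves estimated resolution.
2. Block in 3% BSA with 50 mM glycine for 3 hours.
3. Incubate overnight at 4°C in 1.0 µg/mL primary, and wash.
4. Give the main batch 0.04 µg/mL secondary for 3 hours at 37°C. This concentration has the largest effect on precision. Because laboratories disagree in their results, also give matched roots 0.1 µg/mL and your normal 3 µg/mL.
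5. Wash five times and postfix.
6. Mount in oxygen-scavenging buffer containing 1% β-mercaptoethanol.
7. Image the outer cells with the beam just below the critical angle. This gives lower background and better-resolved microtubules than epi-illumination, though it cannot make up for standard labeling on its own.

Score each batch for localization precision and for continuity along the filaments. Continuity sets the lower limit, because experience with still weaker labeling is that microtubules appear incomplete.

Expect the 0.04 µg/mL roots to show continuous filaments at an estimated resolution of around 40 nm. Carry that concentration forward unless one of the other batches gives better precision with continuous filaments, or you need 0.1 µg/mL to close gaps.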